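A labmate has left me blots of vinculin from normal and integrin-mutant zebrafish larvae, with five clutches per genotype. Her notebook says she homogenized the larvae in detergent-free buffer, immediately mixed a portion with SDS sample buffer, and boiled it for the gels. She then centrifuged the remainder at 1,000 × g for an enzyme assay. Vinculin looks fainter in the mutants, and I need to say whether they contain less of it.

Seeing a cytoskeletal protein, a buffer without detergent and a centrifuge on the same page makes me check the order of events. Trouble comes when the gel sample is taken after clearing, because the pellet can carry away more of the protein from one genotype than from the other. A weak band might then reflect only a change in what sediments.

Here she drew the gel sample first. The centrifuge touched only the material for the enzyme assay, so whatever ended up in that pellet has no bearing on these lanes. Both free and bound vinculin went into the SDS, and I can read the bands as whole-larva amounts without any further preparation.

That leaves routine densitometry. I will choose an exposure within the linear range, correct for background, and normalize to the loading control. I will then compare genotypes with the clutch as the unit of replication and give the fold change with its uncertainty. If the mutants are consistently lower, my answer will be that they contain less vinculin.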